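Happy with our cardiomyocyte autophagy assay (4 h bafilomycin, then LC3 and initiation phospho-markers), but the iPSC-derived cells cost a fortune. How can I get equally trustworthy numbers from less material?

I'd shrink the wells and get more readouts from each lysate, while keeping the same number of independent differentiations or lots, since those are what make the numbers trustworthy.

1. Move to 48-well plates at your current density, typically around 100,000 to 150,000 cells per well. Keep the coating, recovery time and feeding schedule unchanged, and fill the outer wells with PBS.
2. Lyse directly in 30 to 40 µl of SDS buffer with phosphatase inhibitors, which avoids scraping and transfer losses.
3. Load about 5 to 10 µg on narrow-well gradient gels, after checking the linear range with a dilution series. Transfer to 0.2 µm PVDF, stain for total protein, then cut the membrane to probe LC3 and the larger proteins separately.
4. Keep paired vehicle and bafilomycin wells for flux, but read the initiation phospho-markers from the vehicle wells, which also saves a separate signaling plate. Four hours of bafilomycin can itself alter mTORC1 and AMPK signaling and, in some cell types at least, raise Beclin 1 phospho-S90.
5. Run the small format beside your current one once, checking that effect size and scatter agree. Optimize antibodies on cheaper cells.

Weak phospho-signals will probably set your lower limit, so fall back to 24-well plates if they fade. A capillary immunoassay needs only about a microgram per run and is worth trying if you have access. For many conditions, LC3 imaging in 96-well plates is more economical.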